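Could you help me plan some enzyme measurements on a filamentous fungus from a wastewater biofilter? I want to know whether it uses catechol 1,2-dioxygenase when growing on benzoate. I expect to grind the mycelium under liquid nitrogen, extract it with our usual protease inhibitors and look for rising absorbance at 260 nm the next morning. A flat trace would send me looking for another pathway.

An extract's rate reports only the enzyme that is still working when it reaches the cuvette. For one yeast counterpart, His-tagged Acdo1p made in Blastobotrys raffinosifermentans, freezing lysate in liquid nitrogen leaves no activity, cOmplete EDTA-free can leave under 10%, and a day's refrigeration leaves about half. Your fungus may differ, but check before relying on those treatments.

Disrupt fresh mycelium with chilled beads near pH 7.5, using no inhibitors or EDTA, and go directly to the instrument. Monitor 260 nm at 20-25°C in 50 mM Tris-HCl, pH 7.5, with 0.5 mM catechol, avoiding nickel, zinc and polyethylene glycols.

As you have no vector control, correct for background with no-extract and no-catechol blanks. Include an active enzyme too, remembering that another species' enzyme may tolerate a buffer that yours cannot. Calculate U/mL as (corrected absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume).

Postpone the search for another pathway until you have tested that fresh extract.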